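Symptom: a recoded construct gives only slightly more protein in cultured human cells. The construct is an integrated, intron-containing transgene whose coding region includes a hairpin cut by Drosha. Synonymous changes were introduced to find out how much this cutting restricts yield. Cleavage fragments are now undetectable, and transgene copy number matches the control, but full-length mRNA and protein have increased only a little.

A cleavage assay reports on just one way of losing RNA. Recoding can remove that route while creating a 3′ splice site that leads to decay, making cleavage seem unimportant. Search the changed bases and their flanks for new acceptors. Test a short in-frame hairpin deletion that stops cutting and leaves the protein functional. Then inactivate the upstream 5′ splice site in both the original and recoded constructs. Recovery to the deletion's level, specific to the recoded construct, points to added splicing. Evidence is limited to one yeast gene, so confirm junctions by RT-PCR and measure from an allele without new ones.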